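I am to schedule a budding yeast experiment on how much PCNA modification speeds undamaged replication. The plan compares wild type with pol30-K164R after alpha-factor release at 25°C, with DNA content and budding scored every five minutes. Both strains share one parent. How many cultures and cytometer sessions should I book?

Uneven release would be most people's concern, but the budding counts will let me align the cultures.

What bothers me is that one substitution stands for "unmodified". If the original side chain has a job of its own, I lose that too, in every replicate. I remember a bacterial kinase in which replacing tyrosines to prevent phosphorylation instead imitates it, probably by breaking a contact between subunits.

My arginine could likewise disturb PCNA, giving me a precise overestimate. In fission yeast, K164R probably does weaken the clamp: deleting the ubiquitin ligase doesn't reproduce its slow bulk replication, and neither that nor deleting the SUMO ligase reproduces its reduced bound Polε. Labs disagree, though, and budding yeast mainly uses SUMO in undamaged S phase, so I must test this afresh.

I'll start with three sessions, each with six independent cultures: wild type, K164R, the ligase deletions rad18Δ and siz1Δ, and each deletion combined with K164R. I'll credit a modification only where its ligase deletion shares the defect and the double is no worse. I'll also reserve time to measure late-region replication, loaded PCNA and single-stranded gaps, where fission yeast shows its subtler need for ubiquitylation.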